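Particles with no envelope protein still stick to lactobacilli, probably because their surface sugars catch on bacterial proteins. I hadn't expected that. These non-infectious virus particles are supposed to define zero in an assay of envelope-specific capture, and anyone who subtracts their signal gives away part of the real binding.

My other reading concerns CLR03, the nominally inactive version of the molecular tweezer CLR01. Without serum, it reduces fibroblast viability at doses where the active compound doesn't, for no known reason. Sick control cells give less signal, so true inhibition seems slight. The chemistry is unrelated, but both yardsticks lean towards the effect they are meant to measure.

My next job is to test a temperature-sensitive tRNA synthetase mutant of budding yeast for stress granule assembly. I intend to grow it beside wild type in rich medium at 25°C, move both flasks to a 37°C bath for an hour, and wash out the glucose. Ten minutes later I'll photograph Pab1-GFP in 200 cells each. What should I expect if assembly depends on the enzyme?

My yardstick is wild type fresh from an hour in the bath. Any effect of that hour would be my version of the stickiness or the toxicity, and I have no unheated sample to expose it. I could get two low counts and wrongly decide that the enzyme is irrelevant. Using only unheated wild type would be no better, since I might then blame the mutation for the bath's effect.

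The particular fact I need is that an hour at 37°C can suppress these granules. Induced chaperones might explain it, but that is untested, and I'll need a pilot to learn its size. I'll split both cultures, leave half at 25°C, and resuspend the rest in prewarmed 37°C medium for ten minutes before starving. If the mutant looks normal, I'll try an hour at 33°C. If wild type looks sparse, I'll reduce the heat instead of waiting longer, because granules can already be dispersing after 30 minutes without glucose.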